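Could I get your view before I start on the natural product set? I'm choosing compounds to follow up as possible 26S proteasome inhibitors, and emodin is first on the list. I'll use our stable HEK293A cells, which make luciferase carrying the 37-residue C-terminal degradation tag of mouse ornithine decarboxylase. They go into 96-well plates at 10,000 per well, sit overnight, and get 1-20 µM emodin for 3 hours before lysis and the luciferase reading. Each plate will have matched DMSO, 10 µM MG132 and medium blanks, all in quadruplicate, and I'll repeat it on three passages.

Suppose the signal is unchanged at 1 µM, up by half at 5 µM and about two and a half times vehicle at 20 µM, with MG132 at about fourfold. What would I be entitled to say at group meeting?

The ornithine decarboxylase tag sends luciferase to the 26S proteasome without ubiquitination, so slower degradation should raise the signal within three hours. I want to see whether anything else in the well could do that. DMSO is matched, the plastic and lysis buffer are shared, and serum binding would only reduce the free emodin. Three hours is too short for growth to matter, and cell loss would lower the reading.

Emodin itself is coloured and fluorescent, so I wonder about the optics. There is no excitation light in a luminescence reading, and any absorption would reduce the signal. Its effects on mitochondrial ATP should not directly brighten the reaction either, because the assay reagent supplies ATP.

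A more serious possibility is that emodin binds and stabilises luciferase, as some flat aromatic inhibitors do, and then dissociates on dilution. That effect is most familiar after longer incubations. Here it would have to protect a strongly tagged protein well enough to deliver half the increase seen with MG132, while leaving little inhibition in the assay. That is possible, but nothing in these results points to it. Increased reporter synthesis would likewise need to be large and fast, at least two and a half times normal. I would treat both as follow-up questions that leave the screening result standing.

At group meeting, I could say that emodin raises a proteasome-degraded reporter in a dose-dependent way, reaching about 2.5-fold at 20 µM against fourfold for MG132. That is consistent with reduced proteasomal degradation and makes it a candidate worth pursuing. I would not yet claim direct 26S inhibition or quote an IC50. Next I would run untagged luciferase under the same promoter, blot for an endogenous proteasome substrate, and test purified 26S activity, checking for emodin's optical interference if that assay is fluorescent.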